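Can a potent inhibitor look feeble while its target remains perfectly functional? It can when a greasy compound must reach a transporter through short, saturated artificial lipids, which it possibly enters less readily than native-like ones. Any assay that delivers a reagent through a layer measures passage as well as response.

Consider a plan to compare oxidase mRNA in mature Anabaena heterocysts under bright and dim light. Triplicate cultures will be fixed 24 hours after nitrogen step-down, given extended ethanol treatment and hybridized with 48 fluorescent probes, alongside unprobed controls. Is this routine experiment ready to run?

The probes correspond to the inhibitor, and the heterocyst envelope to the lipid layer. If entry fails, both groups will look empty and any effect of light will be missed. That is the expected outcome at this harvest time, probably because the envelope is newly completed. The analogy cannot predict what follows, however. Heterocysts that label reliably up to about 20 hours give nothing at 24, yet mature ones are detectable at 48.

The plan therefore needs a pilot at 18, 24, 36 and 48 hours under each light level, since growth conditions may shift the gap. Continue beyond any blank. Establish maturity from reduced pigment and thick brightfield envelopes, without assuming that late signal marks new proheterocysts. Then compare cultures when mature cells label in both, reporting the fraction labeled.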